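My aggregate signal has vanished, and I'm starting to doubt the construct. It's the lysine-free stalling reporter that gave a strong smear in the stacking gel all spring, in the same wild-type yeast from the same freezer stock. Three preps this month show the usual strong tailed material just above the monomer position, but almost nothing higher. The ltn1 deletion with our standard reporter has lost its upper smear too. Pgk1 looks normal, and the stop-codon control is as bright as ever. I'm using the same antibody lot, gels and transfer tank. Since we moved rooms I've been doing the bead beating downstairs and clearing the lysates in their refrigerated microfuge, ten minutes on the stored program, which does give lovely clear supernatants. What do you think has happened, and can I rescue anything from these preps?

You are probably pelleting the aggregates in the clearing spin. Stored programs often run near top speed, which would remove large aggregates while leaving soluble tailed protein and Pgk1. Your construct looks sound, since it is still being tailed and the standard reporter lost its smear too.

Check the program in g. If you kept the pellets, resuspend them in sample buffer with 2% SDS and fresh DTT, heat as you did in spring, and load without another hard spin. The supernatants are still useful for soluble tailed protein, but cannot give you the aggregates back.

For the next prep:

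- Return to your spring spin, or try 500 g for 2 to 3 minutes at 4°C. The supernatant should stay cloudy.
- Split one ltn1 deletion lysate between the gentle spin and the stored program, then blot equal cell equivalents of uncleared lysate, both supernatants and both pellets. A smear that moves into the hard-spin pellet settles it.
- Keep the stacking gel attached during transfer, and freeze the pellets from now on.

If even the uncleared lysate lacks the smear, check the downstairs bead beater. Look at breakage under the microscope and use 30-second bursts with rests on ice. As a fallback, bead beat directly in SDS buffer and load the whole extract.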